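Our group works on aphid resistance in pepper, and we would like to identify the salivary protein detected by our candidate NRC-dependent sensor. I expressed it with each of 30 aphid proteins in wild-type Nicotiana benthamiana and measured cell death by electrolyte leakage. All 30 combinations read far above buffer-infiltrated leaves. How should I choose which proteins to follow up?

Test the sensor alone in wild-type and nrc2/3/4 leaves before choosing any. It may activate N. benthamiana's NRC helpers without an aphid protein, even under a weaker promoter. If only wild type leaks, replace those helpers by working in the knockout. Find a pepper NRC that gives baseline leakage with your sensor but supports death with a known sensor and effector pair. Check both properties, since the evidence for this fix comes from another donor species. Then co-deliver sensor, that NRC and each salivary protein. Follow up proteins that raise leakage above sensor plus helper, and do so only with your sensor.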